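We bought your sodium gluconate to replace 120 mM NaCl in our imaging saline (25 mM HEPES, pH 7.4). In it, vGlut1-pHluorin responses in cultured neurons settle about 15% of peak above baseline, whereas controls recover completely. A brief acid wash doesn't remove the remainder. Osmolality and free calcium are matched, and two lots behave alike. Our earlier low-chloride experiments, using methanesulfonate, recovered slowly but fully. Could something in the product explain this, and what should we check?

Yes, but gluconate combined with your 25 mM HEPES is a likelier cause than an impurity. Two lots behaving alike argue against a bad batch, although they can't exclude something common to both.

An acid-resistant remainder suggests reporter that has been retrieved but hasn't fully reacidified. New vesicles trap bath solution, and with little luminal chloride, glutamate loading probably offsets less of the proton pump's charge. The pump then stalls early and trapped buffer sets the final pH, so matching HEPES to your control isn't enough. Gluconate adds a little buffering and methanesulfonate essentially none, though that may not be the whole difference.

First, compare chloride, gluconate and methanesulfonate on sister coverslips, each in 5 and 25 mM HEPES at matched pH and osmolality, switching shortly before recording. Keep residual chloride identical between substitutes. Match free magnesium too, which gluconate also binds. I'd expect gluconate in 5 mM HEPES to recover slowly but fully.

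If the plateau persists, check that the remainder really is internal. Apply pH 5.5 MES saline, made with the same anion, before stimulation and again during the plateau. A higher second floor, with nearby cell-free regions unchanged, supports an internal pool. Measure the wash's final pH and make sure each quench levels off, since incomplete exchange can mimic this result. Then neutralize the vesicles with 25 mM ammonium sulfate, osmotically balanced. Poor reacidification should leave total fluorescence about the same as in unstimulated conditions, whereas added background raises it.

Next, try adding back 10 and 30 mM chloride before stimulation. Graded rescue would favor an anion effect, particularly if replacing the same amount of gluconate with methanesulfonate helps less.

To test the product directly, compare freshly made, filtered, unautoclaved saline with one made from another manufacturer's gluconate. If only ours leaves a plateau, please send us both lot numbers, your recipe and the traces so we can investigate.

If lowering HEPES works, you can keep the gluconate and use 5 mM HEPES throughout. Otherwise, methanesulfonate is the better substitute for these experiments, with isethionate as an independent check. Attribute to low chloride only what persists across substitutes and buffer concentrations, which will probably be the slowing.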